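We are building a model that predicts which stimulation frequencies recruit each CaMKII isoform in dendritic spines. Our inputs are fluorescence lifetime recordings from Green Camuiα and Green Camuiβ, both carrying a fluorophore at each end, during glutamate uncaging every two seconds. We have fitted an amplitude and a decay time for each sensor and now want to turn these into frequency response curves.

Suppose each pulse adds a signal a that decays with time constant τ. Below saturation, pulses separated by Δ sum to a peak of a/[1 − exp(−Δ/τ)]. Your curves therefore depend heavily on τ.

CaMKII lengthens τ through phosphorylation between neighbouring subunits. For α, expect about 7 seconds with that reaction and 0.7 seconds without it. At your pulse interval, that means fourfold buildup or almost none.

Now let only a fraction f of the sensor assemble. Its decay is roughly a[f exp(−t/τslow) + (1 − f) exp(−t/τfast)]. Normalizing removes a but leaves f, so your model would mistake poor assembly for frequency tuning. Identical tags do not guarantee equal f: double tagging preserves α holoenzymes but appears to disrupt β. Establish assembly first.

1. Express each sensor and its singly tagged reference separately in HEK293 cells for two days. Sonicate in buffered saline and ultracentrifuge.
2. Run the supernatants on Superose 6, exciting at 475 nm and detecting at 507 nm. Compare peak areas at the reference position with those eluting later. Exclude cleavage on a denaturing gel.
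3. Cross-check by fluorescence correlation spectroscopy with a monomeric control. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)] for diffusion time T, using bead-measured lateral and axial radii w and z. With two-photon excitation, D = w²/(8T). Expect roughly 10 µm²/s for holoenzymes and 60 for truncated monomers, although one value can hide mixtures.
4. Confirm that disabling calmodulin binding abolishes responses and removing the autophosphorylation site accelerates decay.
5. If assembly is abnormal, change linkers or tag positions, or add untagged subunits. Repeat sizing and imaging, calibrate amplitudes, and refit.

The β defect is known from cell-line lysate, and endogenous neuronal subunits might partly repair it. Until these checks pass, label your curves as sensor responses.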